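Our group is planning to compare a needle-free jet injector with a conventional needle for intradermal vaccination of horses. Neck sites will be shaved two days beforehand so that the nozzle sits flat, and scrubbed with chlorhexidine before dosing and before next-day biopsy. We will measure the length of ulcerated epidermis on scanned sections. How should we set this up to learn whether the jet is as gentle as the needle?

Give every horse a shaved, scrubbed site that neither device touches, plus a saline site for each device, all prepared and sampled exactly like the vaccine sites. Shaving with scrubbing creates microscopic ulcers in horse skin by itself, and they are present even when the shave precedes biopsy by days. A simple jet-versus-needle comparison could therefore show agreement merely because both share that damage.

Before committing the herd, sample uninjected patches from two or three horses on the same timetable: untouched, only shaved, clipped then scrubbed, and shaved then scrubbed. Read them blind. Clipping might suit your nozzle, but it is not a proven way to avoid ulcers, so adopt it only if the sections show intact epidermis.

In the main comparison, divide ulcerated length by total epidermal length and work within each horse. Assign damage to a device only when its saline site exceeds the prepared, uninjected site, and to the vaccine only when it exceeds saline from the same device. If controls are ulcerated and all sites measure alike, withhold the claim that the jet is equally gentle.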